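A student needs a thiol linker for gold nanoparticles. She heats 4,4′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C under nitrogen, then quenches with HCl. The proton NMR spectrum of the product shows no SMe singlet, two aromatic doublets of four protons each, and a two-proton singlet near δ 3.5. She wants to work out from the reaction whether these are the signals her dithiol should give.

Begin with what the reagent does. Thiolate attacks each methyl carbon and releases an aryl thiolate, which the acid protonates. Each SMe group therefore becomes SH, a net loss of CH₂, or 14.016 mass units.

This reasoning assumes that both aryl–sulfur bonds survive. That can fail in a 2,2′-bis(methylthio)biaryl, where hot thiolate can expel one sulfur and leave the other bridging the rings as a dibenzothiophene. Her sulfurs, however, are at positions 4 and 4′. They lie at opposite ends of the molecule and cannot form that bridge, so the ordinary prediction applies.

The expected data follow directly. Removing both methyl groups erases the six-proton singlet. The two para-substituted rings remain equivalent, giving two apparent doublets of four protons each. Protonation adds two equivalent SH protons, which should exchange on shaking with D₂O. The neutral monoisotopic mass should fall by 28.031, from about 246.05 to 218.02.

Her spectrum matches this prediction. She should assign the product as biphenyl-4,4′-dithiol, complete her routine characterization, and store it under nitrogen to limit oxidation to intermolecular disulfides.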